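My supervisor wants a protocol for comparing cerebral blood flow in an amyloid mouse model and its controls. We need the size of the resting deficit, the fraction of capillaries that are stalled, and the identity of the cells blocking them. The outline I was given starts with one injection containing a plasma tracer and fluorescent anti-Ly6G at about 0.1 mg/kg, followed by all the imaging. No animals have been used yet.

I need to split that injection in two. The dose should leave neutrophils in circulation, but binding Ly6G can still change their behaviour, probably making them less sticky. With a few percent of capillaries blocked in the model and roughly a tenth as many in controls, mainly the model stands to gain flow. I could erase part of the deficit before measuring it, and adding mice would only make the wrong number more precise.

The tracer will therefore go in alone. I will measure resting flow and count stalls from shadows that stay put in the bright plasma, and those will be our reported values. Antibody comes at the end to show which cells are neutrophils. Any stalls seen then may be fewer and briefer than before.

This may not happen in our colony, since the low-dose evidence is scant and other groups' findings vary. To find out, I will assign both genotypes to antibody or isotype control, track the same regions from baseline to the session's end, and test for a genotype-by-treatment interaction.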